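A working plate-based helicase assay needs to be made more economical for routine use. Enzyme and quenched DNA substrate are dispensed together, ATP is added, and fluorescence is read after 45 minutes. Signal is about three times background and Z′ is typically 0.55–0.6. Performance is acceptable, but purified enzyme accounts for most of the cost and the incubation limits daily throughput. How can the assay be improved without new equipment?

Start by reducing the reaction volume, then speed up the reaction so you can trade the gain for less enzyme or time. With Z′ at 0.55 to 0.6, there is little room simply to cut either.

- Try half the volume at unchanged concentrations, using half-area or low-volume black plates and resetting the read height. This halves enzyme use if dispensing stays precise.

- Screen salt, pH and magnesium, and compare your current temperature with 30 and 37 °C. Lower salt often helps most. Keep ATP near Km if you are screening for competitive inhibitors.

- Try incubating enzyme with ATP and magnesium for five minutes, then starting with DNA. This can raise both the rate and extent of unwinding, but your helicase may not respond, so compare both orders on one plate at matched concentrations and times. Check that preincubation consumes little ATP (basal kcat × premix enzyme concentration × time).

- Add 0.01% Tween-20 and 0.1 mg/mL BSA, if absent, to limit enzyme loss on plastic.

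- Widen the signal window by annealing with a 1.2 to 1.5-fold excess of quencher strand. Also test a five to tenfold excess of unlabelled capture strand, added as the reaction starts, to prevent reannealing.

Under the best conditions, read one plate repeatedly with 100, 75, 50 and 25% of the current enzyme concentration, using at least 16 positive and negative wells each. Choose the cheapest, shortest combination that stays linear with Z′ above 0.5, and confirm it on three days.

If you still need 45 minutes, stagger plates every five to ten minutes and incubate outside the reader, which raises throughput without changing the chemistry.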